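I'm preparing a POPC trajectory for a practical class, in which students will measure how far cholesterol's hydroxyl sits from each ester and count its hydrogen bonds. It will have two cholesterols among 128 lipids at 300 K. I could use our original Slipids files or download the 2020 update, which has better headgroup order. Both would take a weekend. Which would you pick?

The advertised improvement is a few bonds away from everything your students will measure. Since bonded segments move together, getting one to match experiment can leave the next one worse, so each version needs judging at the measurement site.

Your site is the pair of esters below the refitted glycerol. Structural reasoning places sn-1 deeper, and the original agrees. The update puts them level, probably because the refit alters the way the chains emerge. The class could come away believing that cholesterol meets two acceptors at equal depth, although how much its hydrogen bonding would change is unknown.

I'd pick the original. The update's sn-1 order error is about four times as large, even though the two give virtually the same area per lipid. Confirm the choice on cholesterol-free bilayers with 1.4 nm cutoffs: compare upper-chain order with NMR, check whether the hydrogens on sn-1 C2 or C3 split by more than 0.02, as they wrongly do in the update, and verify that the sn-1 ester lies deeper beyond block-averaged uncertainty. Then make the class trajectory with the original, noting in the handout that its detailed glycerol contacts are uncertain.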